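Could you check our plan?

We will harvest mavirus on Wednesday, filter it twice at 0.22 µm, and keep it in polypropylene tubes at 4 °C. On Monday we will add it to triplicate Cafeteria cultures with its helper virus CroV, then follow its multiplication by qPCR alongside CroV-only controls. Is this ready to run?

Reply

You are storing something cold and then relying on its activity, and temperature treatments can disable a sample without visibly changing it. Heating plasma for mosquito meals, for instance, removes a response that their resident bacteria show to unheated blood.

The treatment has to exceed what the active structure tolerates, though. For free mavirus-like particles, the reported danger is freezing, which abolishes infectivity. That is why long-term archives use cloned cells carrying the integrated virophage, later induced with CroV.

Your particles will stay liquid at 4 °C for five days. That is well within the usual practice of using refrigerated filtrate inside two weeks. Harvest on Wednesday, refrigerate the tubes, and inoculate on Monday exactly as you propose.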